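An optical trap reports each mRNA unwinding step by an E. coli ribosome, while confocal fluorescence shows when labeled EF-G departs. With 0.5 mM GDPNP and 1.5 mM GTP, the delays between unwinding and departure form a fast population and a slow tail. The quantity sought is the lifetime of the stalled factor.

Vary R = GDPNP:GTP over at least three values at fixed total nucleotide, fitting the slow fraction and bleaching-corrected slow lifetime separately at each.

To see why, suppose analog leaves bound EF-G after a mean time τ0. GTP refills the pocket, permitting departure, with probability 1/(1 + aR), where a is the analog's relative capture efficiency. Escape thus averages 1 + aR attempts, giving τ ≈ τ0(1 + aR).

This unvalidated model predicts severalfold lengthening from GTP-rich to analog-rich mixtures, whereas an intrinsic lifetime stays constant as the fraction rises. One ratio cannot distinguish them.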